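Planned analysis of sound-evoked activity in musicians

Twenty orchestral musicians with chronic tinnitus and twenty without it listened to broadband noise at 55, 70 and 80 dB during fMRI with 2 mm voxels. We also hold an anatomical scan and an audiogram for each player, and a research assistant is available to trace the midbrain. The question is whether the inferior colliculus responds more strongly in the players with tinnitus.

An apparent tinnitus increase in hand-traced peak voxels can vanish under a template with fixed voxels. Limited evidence points mainly to the outline, which may shift patients more than controls.

We will therefore cross two outlines, blinded tracing and template, with two top-10% selections, per-level t-statistic and a single omnibus F-test. Template with F-selection will be primary. Each combination will yield a group difference and confidence interval. With selection unchanged, we will compare traced-minus-template amplitudes between groups. Unless both outlines give a similar direction and size, we will describe the finding as method-dependent.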